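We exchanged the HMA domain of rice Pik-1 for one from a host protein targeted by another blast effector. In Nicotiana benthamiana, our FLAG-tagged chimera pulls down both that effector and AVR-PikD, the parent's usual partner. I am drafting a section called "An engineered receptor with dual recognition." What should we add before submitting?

That heading could misreport a clean switch as broadened recognition. AVR-PikD may be coming down through the parts of Pik-1 you left unchanged. Delete the HMA domain, join its flanks, and repeat the co-IP with all three receptors against both effectors. Check binding to the purified replacement domain too. Then base your heading on cell death with Pik-2, using no-effector and no-helper controls. If AVR-PikD stays with the deletion but neither binds the replacement domain nor activates the chimera, its association is unproductive. Claim dual recognition only if both effectors activate it.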